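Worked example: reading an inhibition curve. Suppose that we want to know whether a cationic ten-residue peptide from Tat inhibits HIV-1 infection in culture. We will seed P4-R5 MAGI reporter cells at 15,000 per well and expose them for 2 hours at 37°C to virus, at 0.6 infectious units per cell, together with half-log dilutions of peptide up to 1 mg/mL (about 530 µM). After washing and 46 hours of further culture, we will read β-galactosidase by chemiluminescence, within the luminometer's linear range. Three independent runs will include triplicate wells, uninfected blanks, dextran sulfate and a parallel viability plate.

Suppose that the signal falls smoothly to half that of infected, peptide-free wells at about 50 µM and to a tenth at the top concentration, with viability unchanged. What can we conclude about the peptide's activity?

Let's start with the virus, since a large inoculum might soak up peptide and make it look weak. We add about 9,000 infectious units per well, while 50 µM peptide in roughly 100 µL is 3 × 10¹⁵ molecules. Even allowing thousands of defective particles per infectious one, and thousands of binding sites on each, we consume a negligible share. Multiple infection could flatten the response slightly: at 0.6 units per cell, about 45% of cells are infected, and halving that requires blocking about 57% of infectious events. That shifts the midpoint by much less than one dilution step.

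Next we can ask what else the peptide stock does. It probably brings trifluoroacetate, at roughly 0.4 mM at the midpoint and 4 mM at the top, which buffered medium should tolerate for two hours. The peptide also sticks to plastic and membranes, but the plastic can take only a small fraction at these concentrations. Damage or detachment during washing would have to remove about half the cells, and unchanged viability on the parallel plate rules that out.

Finally, some peptide survives the wash inside cells, and this region of Tat can bind TAR, on which our reporter depends. To halve the signal that way, enough would have to escape endosomes, avoid proteolysis and outcompete full-length Tat many hours later. That is less likely than an effect while peptide and virus are together, and adding peptide only after virus removal would test it.

We can conclude that the peptide inhibits infection by this virus in these cells with modest potency, giving an IC50 near 50 µM and about 90% inhibition at 530 µM without detectable toxicity. An early step such as attachment or entry is the likely target, although the curve alone does not identify the mechanism.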